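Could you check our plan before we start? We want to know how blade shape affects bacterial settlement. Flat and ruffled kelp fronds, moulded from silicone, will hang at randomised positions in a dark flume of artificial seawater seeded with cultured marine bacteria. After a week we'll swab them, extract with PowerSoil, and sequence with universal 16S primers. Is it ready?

Uneven flow along the flume is what most reviewers would query, but randomising positions deals with it. Swabbing fronds raises another question, which is whether the sampled surface can shed template of its own. Real kelp can, probably because rubbing breaks cells and frees chloroplast DNA that these primers copy. There I would suggest washing with detergent and enzymes, spinning out debris gently, and extracting the pelleted bacteria without beads.

All of that depends on having chloroplast-bearing cells under the swab. Your fronds are silicone, and the flume supplies no algae to coat them, so neither swabs nor beads have any host DNA to release. Go ahead with swabbing and PowerSoil as planned.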